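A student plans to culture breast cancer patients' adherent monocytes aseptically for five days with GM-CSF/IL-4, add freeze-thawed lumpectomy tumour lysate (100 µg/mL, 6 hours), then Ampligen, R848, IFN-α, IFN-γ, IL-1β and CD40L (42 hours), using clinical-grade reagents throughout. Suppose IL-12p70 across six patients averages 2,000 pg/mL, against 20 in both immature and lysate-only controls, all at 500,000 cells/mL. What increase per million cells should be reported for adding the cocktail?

The cocktail adds 2,000 − 20 = 1,980 pg/mL, which at 0.5 million cells per mL is 3,960 pg per million cells.

Could microbes or endotoxin from the tissue or culture have activated the cells instead? The lysate-only control shares the tumour material, medium and handling, yet matches the immature cells at 20 pg/mL, so those sources are not driving IL-12p70 on their own. Contamination would have to enter specifically with the cocktail, which is unlikely with clinical-grade reagents handled aseptically across six cultures.

The calculation stands. Report a mean increase of about 3,960 pg (roughly 4 ng) of IL-12p70 per million cells, from 40 to 4,000 pg, a 100-fold rise.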